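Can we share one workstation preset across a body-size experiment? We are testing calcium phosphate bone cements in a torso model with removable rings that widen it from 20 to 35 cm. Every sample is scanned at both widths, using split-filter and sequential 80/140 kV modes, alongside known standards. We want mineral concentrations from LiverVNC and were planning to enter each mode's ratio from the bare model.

Make four presets, each with the iodine beam-hardening correction off, its own concentration calibration, and its own ratio from the standards' low-energy versus high-energy HU slope. Adding rings may increase that slope in sequential mode but decrease it in split-filter mode, so measure before guessing any bias's direction. Left on, the correction overcompensates for calcium. At 35 cm, sequential scans would probably retain mineral after subtraction and report about four-fifths of the truth, while split-filter values could hit either HU limit. Those expectations come from a single system, so check yours against the standards.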